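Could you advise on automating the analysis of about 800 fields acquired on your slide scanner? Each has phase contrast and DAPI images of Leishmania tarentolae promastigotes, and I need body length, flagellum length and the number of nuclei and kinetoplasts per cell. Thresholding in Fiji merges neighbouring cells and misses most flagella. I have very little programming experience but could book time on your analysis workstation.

I'd use Cellpose for the cell bodies, ilastik for the flagella and Fiji for the measurements. All are free, and you train the first two by drawing on images. Book half a day on the workstation to start, and bring about 20 representative fields as calibrated TIFFs.

Cellpose separates touching cells much better than thresholding does. Run its general model on the phase images, correct the outlines in five to ten fields, leaving out the flagella, and retrain. Save the label images, then use geodesic diameter in Fiji's MorphoLibJ plugin for body length, since it follows curved cells.

In ilastik's Pixel Classification workflow, paint examples of flagellum, body, halo and background, including plenty of faint flagella. In Fiji, threshold the exported flagellum probabilities at about 0.5, subtract the bodies, skeletonise and measure with Analyze Skeleton. Keep only unbranched flagella that meet exactly one body. Record how many you reject, because long flagella cross more often and losing them biases lengths downwards.

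For DAPI, use ilastik's pixel and object classification to distinguish small, bright kinetoplasts from larger, dimmer nuclei, then count them within each outline. Add a class for overlapping pairs to review by eye, and exclude rosettes and cells touching the image edge.

Joining these results per cell takes a short Fiji macro, which is the part to request help with when you book. Have it save one row per cell and a numbered overlay per field. Before running all 800, compare it with about 100 hand-measured cells from fields you didn't train on. Check dividing cells especially, as Cellpose may split one 2K2N cell into two.

If the flagella remain unreliable, automate the rest and trace 100 to 200 randomly chosen flagella per sample with Fiji's segmented line tool. With only a few samples, that may be quicker anyway. Check focus first, since software won't recover flagella that you can't see yourself.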